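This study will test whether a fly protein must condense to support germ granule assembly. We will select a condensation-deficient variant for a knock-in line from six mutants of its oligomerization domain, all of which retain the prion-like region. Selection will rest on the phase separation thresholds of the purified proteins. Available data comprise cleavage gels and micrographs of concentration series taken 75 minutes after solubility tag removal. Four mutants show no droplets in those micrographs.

Fully cleaved prion-like proteins with weakened interactions may show no droplets for 10 to 12 hours despite being above threshold. Selecting from the existing micrographs could thus commit us to a fly line whose protein merely condenses slowly. The four mutants will be recorded as "no droplets at 75 minutes, threshold undetermined," with no bounds or ranks assigned.

The primary analysis will use fresh series, reaching 300 µM where feasible, sealed at protease addition and incubated at constant temperature. Wild type and all mutants will share one endpoint, no earlier than 12 hours. As this minimum derives from a single protein system, we will also image at 24 hours and postpone the endpoint for the whole panel if any threshold is still declining. Fibrils and aggregates will not count as droplets.

Apparent thresholds will be reported as intervals from the highest clear to the lowest droplet-containing concentration, with time, buffer and temperature. A mutant will qualify for the knock-in only if its defect persists at the shared late endpoint.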